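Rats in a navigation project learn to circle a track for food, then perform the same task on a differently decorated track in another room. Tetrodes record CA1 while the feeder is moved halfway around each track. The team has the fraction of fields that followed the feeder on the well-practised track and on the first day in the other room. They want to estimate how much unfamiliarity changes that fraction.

Let the first track's fraction be G1 = B. The other track is both new and second, so G2 = B + N + H, where N represents novelty and H represents history. Subtracting gives only N + H.

Train on track two until lap counts match, then move the feeder again. With novelty gone, G3 = B + H. Thus N = G2 − G3 and H = G3 − G1, provided first-track controls stay steady on retesting.

Limited mouse evidence suggests H can keep coding mostly goal-referenced. Laboratories disagree, and extension to freely moving rats is unestablished, so measure H yourself.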